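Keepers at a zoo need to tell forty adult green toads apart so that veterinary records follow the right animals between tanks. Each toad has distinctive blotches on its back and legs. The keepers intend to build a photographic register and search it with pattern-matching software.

Software matches local contrast, which comes from blotches but also from shine and the shadows of warts. Drying and shading leave those shadows, whereas water reduces both nuisances. Blotches must also appear in repeatable positions, which folded or paddling legs prevent. It follows that you should photograph each toad briefly submerged in shallow, clean water, while a colleague holds its ankles and gently draws the legs back into the same slightly bent pose. This reasoning is carried over from agile frogs, so first confirm that repeat pictures of known toads match.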